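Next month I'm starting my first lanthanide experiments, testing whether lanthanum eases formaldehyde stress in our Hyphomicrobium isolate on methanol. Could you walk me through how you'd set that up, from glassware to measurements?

I'd compare cultures with and without 2 micromolar lanthanum chloride, each with and without a formaldehyde challenge, using four biological replicates. The main difficulty is keeping the controls free of lanthanum, since nanomolar traces can switch methanol dehydrogenase expression.

Use new polycarbonate or disposable plastic flasks, because glass retains and releases lanthanides. If you need glass, soak it overnight in 1 M HCl, rinse with ultrapure water and keep separate sets. Make a filter-sterilized 10 mM stock in about 1 mM HCl and add it after autoclaving. Lanthanum precipitates with phosphate, so lower phosphate to about 1 mM, buffer with 20 to 30 mM PIPES near pH 7 and keep calcium constant. If you add citrate to keep it soluble, add it to every flask.

Passage twice without lanthanum, then preculture in each test condition on 0.5% methanol at 28 to 30 degrees. Run a pilot with 0, 0.1, 2 and 10 micromolar lanthanum. If the isolate needs it to grow, compare low and sufficient doses instead. Then try 0.5 to 5 mM formaldehyde to find a dose that delays growth without sterilizing the culture. Use methanol-free formaldehyde, as formalin contains methanol.

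For the main experiment, challenge exponential cultures at matched OD. Measure formaldehyde in filtrates by the Nash assay at 412 nm at 0, 15, 30, 60, 120 and 240 minutes, with standards in medium and a cell-free flask. Plate for CFUs before and a few hours after the pulse, and follow OD for several days. Hyphomicrobium clumps and sticks to walls, so total protein is a useful backup.

Compare each challenged culture with its own unchallenged control, so faster growth isn't mistaken for protection. Check xoxF and mxaF, if present, by RT-qPCR to confirm the cells sensed lanthanum. If you see protection, repeat on methylamine, provided the isolate uses it, to learn whether the effect depends on methanol oxidation.

If your interest is internally generated formaldehyde, replace the challenge with a methanol pulse to methanol-limited cells. Then follow the internal pool too, since formaldehyde can rise in filtrates without building up in cells. Start near OD 0.2 for enough biomass, promptly pellet 5 mL per time point, remove all medium and bead-beat cold in a small, recorded volume. Assay the cleared lysate with Purpald at 550 nm and normalize to cell volume, first checking spike recovery and medium carryover with your isolate. A lower internal peak with better survival would support protection by lanthanum.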